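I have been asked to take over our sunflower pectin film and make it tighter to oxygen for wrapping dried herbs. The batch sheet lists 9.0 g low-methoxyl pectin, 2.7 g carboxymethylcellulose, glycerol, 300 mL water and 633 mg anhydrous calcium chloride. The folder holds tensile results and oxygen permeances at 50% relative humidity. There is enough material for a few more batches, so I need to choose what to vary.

I should switch to calcium propionate at the same 5.7 mmol of calcium, which means 1.06 g of the anhydrous salt. My fallback is 1.00 g calcium acetate monohydrate.

Simply raising the chloride dose is tempting, but it could crack the film and would keep the blend acidic. From 1/(1 + 10^(pKa − pH)), with a pKa of 3.5, I estimate 50% pectin ionization at chloride's typical pH of 3.5 and 95% at propionate's 4.8. Calcium needs ionized groups to crosslink, so that is a plausible, though unproven, route to lower oxygen permeance.

I will feed in the salt solution slowly at 75 °C, stir vigorously for half an hour, cool, and verify that the pH has reached at least about 4.4. Drying takes 18 hours at 40 °C.

The advantage has not appeared in every lab, and our glycerol and humidity could change it. I will therefore reserve half the material for chloride controls and adopt the swap only if replicate values of permeance times thickness fall at 50% humidity.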